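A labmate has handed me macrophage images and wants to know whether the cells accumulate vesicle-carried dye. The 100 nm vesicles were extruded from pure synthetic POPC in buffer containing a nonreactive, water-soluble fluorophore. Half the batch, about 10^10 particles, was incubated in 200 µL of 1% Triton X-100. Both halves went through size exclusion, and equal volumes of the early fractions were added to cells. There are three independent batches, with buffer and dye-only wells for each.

Detergent controls can stay bright when an ultracentrifuged biological pellet is labeled with a protein-reactive dye such as CFSE. That material may include resistant vesicles and protein aggregates, and both can carry label through a column and produce puncta.

My vesicles, however, are made from one pure synthetic lipid, with free dye in their interior. There is no protein to aggregate or to hold the label. POPC forms a fluid bilayer that Triton dissolves readily, and the detergent supply is ample: 10^11 × 200 / 10^10 gives around two thousand molecules per lipid. Once the membrane opens, the fluorophore is simply a small solute that elutes late. I can use the treated half as an ordinary negative control and expect it to sit near background.

I will proceed with the usual analysis.

1. I will confirm from the records that the halves contained equal starting material, that matching fractions were collected, and that microscope settings were constant. I will also check that cells look healthy in both arms, as I would after any detergent step.
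2. I will set one threshold from the buffer and dye-only images, exclude large autofluorescent debris, and measure fluorescent area per cell.
3. I will check that the images are unsaturated and that the untreated signal is comfortably above the blanks.
4. For each batch, I will calculate 100 × (treated − dye-only) / (untreated − dye-only). I will then give the mean and confidence interval, using batches as the replicates.

If the untreated wells are bright and the residual is low, I will conclude that the dye's association with macrophages depended on its being packaged in vesicles. Optical sections can show whether it lies inside the cells or on their surface. Nothing in this preparation calls for a density gradient or a search for aggregates before I send back the answer.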